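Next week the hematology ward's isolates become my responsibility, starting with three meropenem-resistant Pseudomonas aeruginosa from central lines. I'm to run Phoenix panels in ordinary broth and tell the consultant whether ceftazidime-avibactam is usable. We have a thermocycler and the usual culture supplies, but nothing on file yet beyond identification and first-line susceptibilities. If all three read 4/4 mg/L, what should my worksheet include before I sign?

I should test all three for NDM, VIM and IMP by PCR before trusting those readings. These metallo-β-lactamases (MBLs) escape avibactam, yet some P. aeruginosa with a working MBL read susceptible on Phoenix. Its broth holds about 0.02 mM zinc, too little for some producers to show resistance. Microdilution also misses some VIM producers, so repeating the measurement won't settle it.

Negatives get ordinary reports, within the PCR's coverage. For positives, I mark the susceptible result unreliable and tell the consultant at once.

Next comes activity, because a gene can be broken. I'll incubate 10 µg meropenem disks for four hours in tryptic soy broth suspensions of each positive isolate, with and without 5 mM EDTA, then for 18 hours on an E. coli ATCC 25922 lawn. Little or no zone without EDTA means a carbapenemase, and a gain of at least 5 mm with EDTA then indicates a working MBL.

Without that pattern, my warning stays. I'll consider masking by a serine carbapenemase, sequence the gene and confirm that any defect isn't an artifact.

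For a working MBL, I can explore zinc's contribution by retesting with no supplement and with several zinc sulfate additions from 0.0682 to 0.1706 mM, using replicates, control strains and growth controls. Those values aren't validated for patient reports.

Our trainee, reading over my shoulder, asks, "Will the zinc definitely make ours come up resistant?"

No. On Phoenix it does so for most producers that first read susceptible, but some stay susceptible, and other features of the broth and method matter too. An unchanged reading would not clear the isolate. We'll run the PCR first and flag every positive, whatever zinc does afterward.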